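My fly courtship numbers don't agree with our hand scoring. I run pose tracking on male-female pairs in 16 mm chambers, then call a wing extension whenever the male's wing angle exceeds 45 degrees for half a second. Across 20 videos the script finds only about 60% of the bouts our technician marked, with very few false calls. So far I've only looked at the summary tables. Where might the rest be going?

Most likely your rule is stricter than your technician. Plot wing angle for twenty missed bouts beside the tracked video, and look for these patterns.

1. The angle peaks below 45 degrees, or the bout is too brief. Try 30 degrees for 0.2 to 0.3 seconds, and ask what the technician counts.
2. Brief dips or missing frames reset the timer. Bridge gaps of about 0.1 seconds before applying the duration rule.
3. The wing tip is lost or misplaced when extended. Label more of those frames, including near walls.
4. The extension is assigned to the female. Correct identities using body size.

Tune on ten videos and test on the other ten, watching false calls. If recall stays low despite good tracking, train a classifier such as JAABA on your scored bouts.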